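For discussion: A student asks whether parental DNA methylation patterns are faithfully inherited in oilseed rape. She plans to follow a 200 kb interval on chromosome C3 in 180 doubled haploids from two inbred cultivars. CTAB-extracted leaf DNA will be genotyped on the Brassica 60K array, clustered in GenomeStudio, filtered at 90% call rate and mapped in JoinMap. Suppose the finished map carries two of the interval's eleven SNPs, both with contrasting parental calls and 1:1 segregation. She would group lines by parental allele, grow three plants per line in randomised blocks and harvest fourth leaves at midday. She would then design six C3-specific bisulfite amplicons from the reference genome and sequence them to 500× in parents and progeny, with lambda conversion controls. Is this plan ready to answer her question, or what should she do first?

Each doubled haploid receives this stretch of C3 from one parent, and recombination within 200 kb should be rare. Two cleanly segregating markers are therefore enough to label its origin. What they cannot tell us is whether both parents carry all the sequence we intend to amplify.

So what happened to the other nine SNPs? They may simply be monomorphic, or have been removed as redundant during mapping, and either would be ordinary. But oilseed rape often carries deletions and exchanges between its A and C genomes. If one parent lacks part of the interval, probes there could fail in roughly half the progeny. The 90% filter would silently discard them, leaving two good markers in the intact portion and a healthy-looking map.

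Now we follow that DNA into the bisulfite reaction. It is fragmented and loses most of its cytosines, making related sequences harder to distinguish. A primer designed to be C3-specific against the reference may find its target missing and either fail or amplify the A-genome counterpart. That copy's methylation would appear in one parent and in every line carrying its allele, mimicking faithful inheritance at C3. Sequencing the parents might expose this, but only if the short converted reads retain distinguishing bases. Greater depth would not help.

Other concerns are better covered. Harvesting fourth leaves at midday limits developmental and daily variation, and lambda checks conversion. Microspore culture could disturb methylation, but comparison with the parents would show such departures, even if it could not establish their cause.

Before designing amplicons, she should inspect the unfiltered calls and intensities for the nine missing SNPs, looking for adjacent failures that track one parental allele. I think a harmless explanation is more likely, but missing sequence is a credible risk and takes little time to check. If signals are normal, she can proceed unchanged. Otherwise, she should place amplicons in sequence confirmed present in both parents.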